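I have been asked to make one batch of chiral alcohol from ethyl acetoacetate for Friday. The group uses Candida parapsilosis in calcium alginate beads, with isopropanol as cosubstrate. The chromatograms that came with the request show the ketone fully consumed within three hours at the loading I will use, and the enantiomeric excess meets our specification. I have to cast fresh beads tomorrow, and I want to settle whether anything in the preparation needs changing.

Gelling with calcium is the routine choice, and its weakness is that it can sacrifice conversion on sluggish ketones, which fresh zinc-gelled beads of this yeast may take much further. But my ketone is gone in three hours. On substrates that finish so quickly, the two ions end up at about the same conversion, and I have no shortfall to recover. I will cast the calcium beads as usual, run the batch under the existing conditions, and confirm conversion and enantiomeric excess before handing it over.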